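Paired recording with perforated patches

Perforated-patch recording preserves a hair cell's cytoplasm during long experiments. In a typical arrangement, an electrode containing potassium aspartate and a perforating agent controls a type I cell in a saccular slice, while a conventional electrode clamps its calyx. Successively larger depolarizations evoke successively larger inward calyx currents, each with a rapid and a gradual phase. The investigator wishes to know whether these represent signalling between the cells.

Timing and gradation cannot decide this, because an unsealed electrode delivers K+ by ionophoresis and reproduces both phases. Examine the unsubtracted presynaptic current accompanying each response. Steps of ±10 mV around −100 mV must show membrane charging, and larger depolarizations must activate nonlinear currents with tails. If both features disappear, leaving a simple resistor, discard those sweeps rather than crediting improved perforation. Two calyx signs corroborate failure: equal jumps at onset and offset, and a slow time constant matching that obtained by stepping the calyx itself. The presynaptic evidence carries the most weight.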